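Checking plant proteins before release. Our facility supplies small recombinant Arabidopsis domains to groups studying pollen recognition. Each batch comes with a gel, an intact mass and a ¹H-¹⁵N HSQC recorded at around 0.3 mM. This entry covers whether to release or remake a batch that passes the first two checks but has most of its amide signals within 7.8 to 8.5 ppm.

1. Keep the batch for now. Aggregation can hide a folded core because its lines widen roughly in proportion to particle mass. Gels and intact masses seldom reveal this.
2. Compare the backbone peak count with the chain length less prolines less one. A large deficit points to broadening, though overlap contributes.
3. Above all, measure again at approximately 20 μM, then with increasing CHAPS up to approximately 10 mM. Both can help separate the molecules. Match pH and temperature so that spectra are comparable.
4. Allow long acquisitions and lower the contours, since halving concentration takes four times the scans for equal signal-to-noise.
5. Release the batch as probably folded if many dispersed signals return, noting the gentlest effective condition. Attach a size-exclusion trace, because experience with this procedure is limited. Dispersion does not certify disulfide pairing.
6. Advise recipients to test interactions without detergent too, as it may suppress binding. They should follow their labeled partner's intensities and shifts on adding unlabeled domain, alongside a nonbinding control.
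7. Investigate disulfides, cofactors and boundaries if nearly all peaks are present but remain sharp and clustered, which favors disorder.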